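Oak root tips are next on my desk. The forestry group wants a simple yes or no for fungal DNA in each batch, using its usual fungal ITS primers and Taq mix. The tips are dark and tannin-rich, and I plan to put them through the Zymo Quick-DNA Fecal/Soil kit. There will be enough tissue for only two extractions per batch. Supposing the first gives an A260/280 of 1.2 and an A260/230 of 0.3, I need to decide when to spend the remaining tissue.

I should let PCR decide that. With mature, colonised Garnica coffee roots, the same kit gives DNA that produces an arbuscular mycorrhizal band at ratios around 1.1 and 0.3. Oak and ITS primers may be less forgiving, but if the tolerance carries over, repeating on absorbance alone would use up my reserve for nothing.

I will test the stock and its 1:10, 1:50 and 1:250 dilutions in paired tubes. One of each pair gets some fungal DNA that I know amplifies with these primers. That added DNA must work by itself, and water must give nothing.

If only supplemented tubes amplify, and even the stock does not weaken them, target is scarce or missing. Then I inspect the tips for colonisation and use the reserve. If the unsupplemented tubes are blank and the extract suppresses the added DNA, I clean up or re-extract. Only continued suppression at 1:250 justifies trying more dilution first.

If an unsupplemented tube gives the expected ITS product, I will sequence one band, adopt that dilution and leave the reserve frozen.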